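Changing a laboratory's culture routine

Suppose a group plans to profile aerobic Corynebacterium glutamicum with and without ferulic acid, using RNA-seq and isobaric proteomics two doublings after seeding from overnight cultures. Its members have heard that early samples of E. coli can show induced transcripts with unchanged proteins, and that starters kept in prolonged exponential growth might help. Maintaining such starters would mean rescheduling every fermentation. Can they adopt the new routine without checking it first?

They should check before rescheduling, although they can save both inocula and add a later sample straight away.

In anaerobic, ethanol-producing E. coli sampled after one or two doublings, aromatic inhibitors raise frmA and sulfur assimilation transcripts while the proteins are abundant in both conditions and barely differ. Bacterial mRNA lasts minutes, whereas most proteins are removed by dilution. Untreated cells also express these genes more strongly in stationary phase, which makes carryover into the control the likeliest explanation. New starters would not help, however, if the overnights never build up those proteins, or if the proteins simply track their messages weakly or slowly. For aerobic Corynebacterium, the check runs as follows.

1. Freeze samples of the inocula for both conditions, and record starting densities.
2. Harvest at two doublings, when a quarter of the biomass is inherited, and again after more than fivefold growth, or about 2.3 doublings. That boundary is approximate, so leave a margin and note any change of growth phase. In E. coli, later agreement is better overall, but sulfur assimilation genes remain discordant.
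3. Allow for isobaric ratio compression by calculating z = (log ratio − mean)/standard deviation separately for RNA and protein. Examine the abundance of proteins that still disagree with their transcripts.
4. Measure one or two of those proteins in both inocula with a targeted assay.
5. Seed treated and untreated cultures from both overnight and prolonged exponential starters. Compare RNA and protein for the chosen genes after two doublings.

Meanwhile, any early mismatch should be reported as transcript induction without a detectable protein difference, with the doublings stated. Altered translation or turnover becomes a reasonable reading once inoculum levels, compression and lag fail to account for it.

The group should switch if the control overnight is rich in the proteins and exponential starters close the gap. Otherwise, it should keep its overnights and the added later sample.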